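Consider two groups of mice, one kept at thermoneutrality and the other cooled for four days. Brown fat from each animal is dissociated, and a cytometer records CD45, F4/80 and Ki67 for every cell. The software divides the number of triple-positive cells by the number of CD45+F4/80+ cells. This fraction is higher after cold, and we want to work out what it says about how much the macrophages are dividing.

F4/80 admits both macrophages and monocyte-derived dendritic cells. Ignoring other cells, let w be the dendritic share, and let d and m be the dendritic and macrophage cycling fractions. Positive cells add together, so the measured fraction is P = w × d + (1 − w) × m.

Cold expands these dendritic cells, and limited transcript evidence suggests that d greatly exceeds m. P can therefore rise while m stays constant. Measure m directly in CD64+MerTK+ cells, and d in the remaining CD11c+MHCII+ cells. Only a rise in m supports increased macrophage division.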